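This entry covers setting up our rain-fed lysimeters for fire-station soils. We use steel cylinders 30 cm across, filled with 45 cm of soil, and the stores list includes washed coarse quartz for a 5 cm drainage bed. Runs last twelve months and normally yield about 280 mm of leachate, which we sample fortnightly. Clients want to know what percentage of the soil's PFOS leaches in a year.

Leachate lags behind soil release by roughly 65 mm of drainage for every centimetre of drained sand, because PFOS accumulates at air-water interfaces. The listed bed could therefore mask most of a run.

1. Calculate the delay before ordering, using D = L(θ + KA). For thickness L, start with water content θ = 0.07, interfacial coefficient K = 0.15 cm and interfacial area A = 43 cm⁻¹. Also try K from 0.03 to 0.6 cm, because the supporting evidence is limited.

2. Keep D below about 28 mm, a tenth of our drainage. Five centimetres gives about 325 mm, so use fine stainless mesh over a perforated plate, or minimal coarse gravel if a bed is essential.

3. Compare PFOS and bromide breakthrough in a spare base under rain-like, unsaturated flow. The mesh design has not been validated, and saturated tests conceal interfacial retention.

4. Pack the soil without flooding it, since saturated packing may cause an early pulse that resembles breakthrough.

5. Extract any underlayer with its pore water at dismantling. Add its PFOS to the leachate total, because both left the soil.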